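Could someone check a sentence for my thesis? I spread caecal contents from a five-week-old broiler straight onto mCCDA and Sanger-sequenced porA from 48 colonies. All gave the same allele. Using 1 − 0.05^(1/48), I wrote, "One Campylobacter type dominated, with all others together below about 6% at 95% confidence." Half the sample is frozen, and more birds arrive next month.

Change it to, "One type was detected among 48 colonies; other types, including abundant ones, cannot be excluded." Your arithmetic holds only for colonies that could be picked. Even with direct plating, your allele might account for just a fifth of the reads from that caecum. Adding "culturable" would not rescue the claim, because missed types often grow on that very plate. Spreading growth might explain this, but the mechanism is unproven.

To determine dominance, extract the frozen half with bead beating, try a tenfold DNA dilution, and deeply sequence triplicate high-fidelity amplifications of the porA short variable region. For next month's birds, also sequence everything you can scrape off each plate. Filter out chimeras, stop codons and variants seen ten times or fewer, then equalise depth. The direct sample estimates proportions, and the scrape shows what grows.

This advice rests on few flocks, so test it. For any unpicked type at frequency p, a tiny (1 − p)^48 argues against bad luck. Run blanks and a known mixture too, since PCR can distort proportions.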